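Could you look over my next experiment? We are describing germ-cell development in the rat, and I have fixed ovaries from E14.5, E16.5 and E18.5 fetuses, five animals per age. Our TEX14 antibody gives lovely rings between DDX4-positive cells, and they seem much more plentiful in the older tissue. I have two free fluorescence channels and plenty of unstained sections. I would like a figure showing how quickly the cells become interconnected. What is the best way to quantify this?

Use your free channels for RacGAP and a membrane marker. In mouse ovaries, TEX14 arrives gradually on existing bridges, going from about half of them at E12.5 to about 90% two days later. If rats behave similarly, your extra rings could be old bridges that have become detectable. That timing is not established in rats, so let your own sections answer the question.

First, check the antibody: nearly every TEX14 bridge should also show RacGAP. Then collect stacks with steps of 0.5 µm or finer. Without looking at TEX14, mark each RacGAP ring or side-on bar that connects two germ cells, using the membranes to reject remnants. Afterward, grade TEX14 on each as absent, partial or complete, treating the last two as positive.

Give the figure two panels, with one point per animal. The first shows all RacGAP bridges divided by germ cells in that volume, and it addresses your question. The second shows the TEX14-positive share of those bridges. If only the second climbs, describe your finding as bridge maturation.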